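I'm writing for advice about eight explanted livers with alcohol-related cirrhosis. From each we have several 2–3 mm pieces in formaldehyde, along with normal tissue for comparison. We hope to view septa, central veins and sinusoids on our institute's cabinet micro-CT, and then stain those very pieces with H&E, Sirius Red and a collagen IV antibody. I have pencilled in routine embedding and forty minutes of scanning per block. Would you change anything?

A short scan of a routine block is the usual choice, but wax is so near tissue in density that sinusoids can vanish into noise. Adding eosin may not rescue them.

Paraffin still deserves the first attempt, as it can yield cellular detail. Take one thin, unstained core, scan it overnight or longer, and use both drift correction and phase retrieval. Liver works in some labs and fails in others, so let slides from that core decide whether your images are good enough.

Should they fall short, switch to freeze-drying, rehearsing on spares:

1. Acidify the fixed tissue with acetic acid, then wash with phosphate-buffered saline followed by ultrapure water.
2. Dehydrate with ethanol, snap-freeze, and lyophilise to a steady weight in an ethanol-compatible machine.
3. Scan the air-filled tissue, immobilised in a dry, sealed, thin-walled container.
4. Rehydrate it, embed it in paraffin and run your stains.

Record sizes before and after drying, because pieces can lose around 70% of their volume while mostly keeping their architecture. Your stains should work, but the method is only lightly tested, so include an adjacent, routinely processed control.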